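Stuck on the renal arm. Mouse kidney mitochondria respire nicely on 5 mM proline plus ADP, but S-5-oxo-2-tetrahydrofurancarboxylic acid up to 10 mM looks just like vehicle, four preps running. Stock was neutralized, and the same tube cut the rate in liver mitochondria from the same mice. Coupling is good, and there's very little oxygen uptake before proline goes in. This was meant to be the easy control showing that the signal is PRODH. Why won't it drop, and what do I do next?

Most likely it's the choice of inhibitor. Under your conditions, S-5-oxo inhibits mouse liver mitochondria but barely affects kidney respiration, so your signal can still be PRODH. Switch to tetrahydro-2-furoic acid (THFA), which works in both.

On the next prep, preincubate with 2, 5 or 10 mM neutralized THFA or vehicle for five minutes with ADP present, then add 5 mM L-proline, with liver alongside. Adding inhibitor first also limits the buildup of glutamate, which can sustain respiration by itself. A dose-dependent drop that spares succinate-only respiration gives you your control.

Finish with 2.5 µM antimycin A, which stops PRODH-driven respiration. In a separate run, include 0.5 µM rotenone to remove downstream NADH oxidation. The rate will be smaller but will track PRODH more directly.

If it still won't drop, check the proline bottle. If it's DL, contaminating peroxisomes could be oxidizing the D form through D-amino acid oxidase, which is antimycin-insensitive, abundant in mouse kidney and essentially absent from mouse liver. Then try the irreversible inhibitor N-propargylglycine. Start with 2.5 to 5 mM for 15 to 30 minutes before proline, alongside a time-matched vehicle, and confirm that succinate respiration survives.

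Why kidney resists S-5-oxo is unclear. Competition plus spare PRODH capacity would show as inhibition fading as you step proline through 0.25, 0.5, 1, 2 and 5 mM. Poor uptake alone is less likely, but would show as inhibition of proline-dependent DCPIP reduction once the mitochondria are disrupted.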